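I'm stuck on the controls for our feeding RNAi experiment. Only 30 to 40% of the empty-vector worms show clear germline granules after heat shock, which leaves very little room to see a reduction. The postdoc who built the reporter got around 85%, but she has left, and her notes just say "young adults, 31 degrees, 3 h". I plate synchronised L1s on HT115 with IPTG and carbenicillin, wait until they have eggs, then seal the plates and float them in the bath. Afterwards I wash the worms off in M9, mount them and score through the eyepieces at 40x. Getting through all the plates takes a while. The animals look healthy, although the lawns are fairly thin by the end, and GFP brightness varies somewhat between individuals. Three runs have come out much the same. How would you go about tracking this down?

I'd first check whether the granules are dissolving while the worms wait to be scored. Heat-induced granules fade over a few hours, so a long session gives the later plates time to recover.

Test this with empty-vector worms alone. Pick some straight from a heated plate onto a pad and image within five minutes, then sample the same plate at 30, 60 and 120 minutes. Put a second plate through your usual wash immediately. If scores start high and fall, stagger the plates into the bath so each gets three hours and is scored promptly. If only the washed worms score poorly, switch to picking.

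If even the immediate sample is low, work through these in order:

1. The worms may be growing too warm. Germline reporters are often kept at 24 to 25°C to limit silencing, but this can suppress large heat-induced granules in the gonad core, even while oocytes still form theirs. Check the incubator's actual temperature. If it's warm, add a plate raised at 20°C from hatching to your first test to see whether your reporter is affected, scoring core and oocytes separately.

2. The worms may be the wrong age. Her "young adults" could have had few or no eggs, so yours may be older. Pick L4s and heat them about 12 and 24 hours later, assuming growth at 20°C.

3. Food may be affecting the response. Thin lawns risk underfeeding, so plate half as many L1s or seed five- to tenfold concentrated bacteria. Include well-fed OP50 worms, since she may have used those.

4. The plates may be too cool in the bath. Measure the agar temperature in a dummy plate, float plates singly with the agar side in the water, and compare 31 with 32°C.

5. Your scoring may be stricter than hers, or miss granules in dim animals. Take z-stacks at 63x with fixed settings and score them blind alongside unheated controls. If the negatives are mostly dim, thaw an early stock, as germline transgenes can silence.

Send her a short message too, asking about rearing temperature, stage, food and time to scoring, and for an example of a borderline positive. Once the controls are back near 85%, score empty vector both first and last in each RNAi run, so that recovery can't pass for a knockdown effect. If staggering is impractical, fix each sample straight from the bath, after checking that the granules survive fixation.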